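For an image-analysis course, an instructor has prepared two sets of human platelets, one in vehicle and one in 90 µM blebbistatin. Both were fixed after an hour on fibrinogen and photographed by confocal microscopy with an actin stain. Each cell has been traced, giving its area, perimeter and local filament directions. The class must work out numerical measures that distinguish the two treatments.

Myosin tension organises filaments and cell edges. Modest residual activity preserves both, which is why mild inhibition calls for nanoscale packing measurements. At 90 µM, almost no activity remains, so ordinary shape measures apply.

For a circle, A = πr² and P = 2πr, so 4πA/P² equals one. An irregular edge adds perimeter at similar area, lowering this circularity. Filament directions θ repeat every 180°, so double them before averaging: S = √(⟨cos 2θ⟩² + ⟨sin 2θ⟩²). Parallel filaments give one, and random directions approach zero. Calculate both per cell, expecting lower values after treatment.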